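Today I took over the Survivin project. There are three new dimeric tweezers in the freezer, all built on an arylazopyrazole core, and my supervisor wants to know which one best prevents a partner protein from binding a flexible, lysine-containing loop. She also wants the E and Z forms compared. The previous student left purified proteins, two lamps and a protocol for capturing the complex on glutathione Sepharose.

That protocol worries me, because these dimers can bind the Sepharose itself, and only a nonsticking one might appear to work. I'll measure anisotropy without beads instead. After irradiating at 520 nm for E or 365 nm for Z, I'll preincubate each sample at 20 µM with 50 nM fluorescent loop peptide. The partner comes last, as breaking an established complex may fail. I'll titrate it with peptide and tweezer held constant, fit KD, and compare fold increases over solvent. Isomer effects requiring the whole protein could still escape me.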